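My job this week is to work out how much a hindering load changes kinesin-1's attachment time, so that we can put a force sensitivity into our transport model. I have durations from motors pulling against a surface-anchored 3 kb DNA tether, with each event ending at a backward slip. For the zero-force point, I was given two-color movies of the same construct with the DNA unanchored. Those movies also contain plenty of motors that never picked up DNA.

My zero-force point could be inflated. Free DNA adds negligible drag, but it slows escape, probably allowing unseen rebinding that lengthens runs by roughly 35-50%. Under tension, resolvable detachments show up as slips instead. Comparing the two directly could make load seem to shorten attachment more than it does.

I will fit the DNA-bearing and bare motors separately with one minimum duration, bootstrap their ratio, and report the force sensitivity against both references. I will not rescale the tethered durations. Since the evidence for rebinding is indirect, I will ask whether higher salt shrinks the ratio.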